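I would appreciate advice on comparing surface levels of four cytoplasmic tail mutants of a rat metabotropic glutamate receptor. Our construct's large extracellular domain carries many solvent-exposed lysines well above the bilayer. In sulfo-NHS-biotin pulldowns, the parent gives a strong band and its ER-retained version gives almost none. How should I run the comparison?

Go ahead with biotinylation. It misses surface protein when extracellular lysines are inaccessible, and can mislead when mutations change their exposure. Your exact parent has exposed lysines and labels well above its retained control, while your mutations lie across the membrane from them. Label intact cells on ice, quench, lyse and capture with streptavidin. Blot eluates and inputs within the linear range, checking a cytosolic protein for leakage and Na/K-ATPase for recovery. Then compare each mutant's surface-to-total ratio with the parent's across independent transfections.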